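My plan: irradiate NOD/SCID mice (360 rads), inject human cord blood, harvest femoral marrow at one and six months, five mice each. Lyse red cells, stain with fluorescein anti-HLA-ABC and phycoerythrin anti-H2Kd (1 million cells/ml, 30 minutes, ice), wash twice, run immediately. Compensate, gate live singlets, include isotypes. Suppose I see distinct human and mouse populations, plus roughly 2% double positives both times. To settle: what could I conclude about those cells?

The first thing I'd weigh is whether either antibody recognises the other species' class I protein. That would shift essentially the whole population carrying it, so distinct human and mouse populations with only 2% double positives argue against it. A sticky subset, such as Fc-receptor-rich myeloid cells, could be that small, but it should also appear with concentration-matched isotypes, and your live gate removes the worst offenders.

Human and mouse cells stuck together could also give both colours. Singlet gating, dilute staining and immediate acquisition make it unlikely that pairs account for most of the 2%, although small adherent membrane fragments would pass the gate.

The real limit is that surface staining doesn't reveal which cell made the protein. A hybrid and a cell that picked up membrane from its neighbours could look alike. Finding 2% at both times doesn't separate them, since either could arise continually.

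With clean isotypes, you can conclude that about 2% of the gated marrow cells carry both human and mouse class I antigens at one and six months. You can't yet call them fused cells or assign their species. To settle that, sort them and examine their nuclei with human and mouse centromere probes.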